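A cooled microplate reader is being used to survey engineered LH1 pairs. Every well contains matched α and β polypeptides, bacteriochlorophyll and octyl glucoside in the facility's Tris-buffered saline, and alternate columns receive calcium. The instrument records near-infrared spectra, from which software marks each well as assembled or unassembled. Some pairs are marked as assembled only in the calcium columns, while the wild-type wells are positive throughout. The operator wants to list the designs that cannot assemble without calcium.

Begin with what produces a positive well. Let S be the LH1 signal without calcium, F the factor by which calcium raises it, and D the reader's detection limit. A pair appears to need calcium whenever S < D < FS. A true requirement gives this pattern, but so does any condition that makes S small enough.

Salt can be such a condition. For a marginal pair, S may be visible at an ionic strength near 0.02 M and undetectable near 0.06 M. The calcium well can weaken too, yet stay above D. Wild type remains far above D, so its wells cannot reveal the problem.

It follows that the survey should be run where S has its best chance of being seen.

1. Compute I = ½Σcz² over all ions, with c in mol/L and z the charge, including any chelator. The 150 mM NaCl in typical saline contributes 0.15 M by itself. Switching to 50 mM phosphate at pH 7.5 would still give about 0.12 M and would precipitate calcium.

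2. Replace the saline with 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, giving roughly 0.015 M. Add no salt and do not adjust the pH. This step matters most.

3. Combine each pair with pigment, and lower the detergent from 0.9% through 0.75% to about 0.64%, scanning for the best B820 signal.

4. Dispense wells with no addition, 5 mM CaCl₂, or 15 mM NaCl. The last two match because ½(0.005 × 4 + 0.010 × 1) = 0.015 M.

5. Include a row of rising NaCl concentrations. The salt effect has little evidence behind it and no known mechanism, so each design needs its own check.

6. Chill to 4 °C, quantify B820 and LH1 against free pigment, and record peak wavelengths separately.

Where S now exceeds D, list F and the ionic strength. Elsewhere, the data establish only that calcium-free assembly was undetected under those conditions.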